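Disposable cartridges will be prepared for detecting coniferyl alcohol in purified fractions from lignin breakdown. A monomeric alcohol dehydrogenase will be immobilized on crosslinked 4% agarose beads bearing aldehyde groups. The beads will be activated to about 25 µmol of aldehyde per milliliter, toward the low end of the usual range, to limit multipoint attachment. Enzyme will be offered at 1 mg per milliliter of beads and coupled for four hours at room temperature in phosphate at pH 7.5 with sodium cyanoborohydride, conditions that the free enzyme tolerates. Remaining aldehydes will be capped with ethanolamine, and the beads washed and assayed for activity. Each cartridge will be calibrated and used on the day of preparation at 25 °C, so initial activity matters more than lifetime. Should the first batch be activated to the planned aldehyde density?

The aldehyde density has to be high enough to capture the enzyme without tying it down so tightly that it stops working. Taking 40 kDa as a rough mass, 1 mg is about 25 nmol, so 25 µmol of aldehyde is a thousandfold excess. I will not run short of sites, even at the low end of the usual range.

Does that excess invite too many bonds per molecule? What counts is how many reactive amines meet the surface. At pH 7.5 nearly all lysines are protonated, which favors attachment through the more reactive amino terminus and perhaps a few side chains. Extensive multipoint attachment generally needs alkaline conditions, denser activation and longer contact. Cyanoborohydride makes the links permanent, so a few will hold. The enzyme has no subunits to shed, and it tolerates the coupling mixture. An attachment near the active site remains possible, but changing the density would do little to alter which amine reacts first.

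The activity assay could also misrepresent the beads. Leftover aldehydes might bind assay components, and leftover reductant might consume the aldehyde product or reduce the cofactor, but capping and washing deal with both. Washing also removes free enzyme that would otherwise be credited to the support. Slow diffusion could make intact enzyme appear less active, although a small substrate, open 4% agarose and a modest loading should limit that. Calibrating each cartridge on the day absorbs a steady loss of this kind, provided enough signal remains.

Denser activation would mainly buy stability, which I hardly need for one day at 25 °C, and it could cost initial activity. Sparser activation could slow capture within the four hours, for no clear benefit. Neither prospect justifies a screen before I have made a single batch.

I am fairly confident of getting usable beads, although I cannot predict the fraction of activity retained. I will activate the first batch to 25 µmol per milliliter as planned, saving the coupling supernatant so that any low activity can be traced to poor capture or to losses after binding.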